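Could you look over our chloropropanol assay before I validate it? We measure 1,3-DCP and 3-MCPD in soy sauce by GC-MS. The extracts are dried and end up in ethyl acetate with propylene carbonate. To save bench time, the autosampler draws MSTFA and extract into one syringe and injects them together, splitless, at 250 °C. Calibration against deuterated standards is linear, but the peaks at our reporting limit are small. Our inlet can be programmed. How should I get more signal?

Start by cooling the inlet. Your liner is the reaction vessel, and MSTFA boils near 130 °C, so at 250 °C it is probably swept away before silylation finishes. Your calibration hides this because the deuterated standards suffer equally.

1. Set the inlet to 100 °C, with 60 seconds splitless, helium at 1.5 mL/min and the oven at 60 °C. Keep the propylene carbonate and use a deactivated retention gap. Draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract.

2. Make a fully derivatized reference by heating equal volumes of standard and MSTFA at 70 °C for 60 minutes. Leave the septum unpierced so that volatile derivatives cannot escape.

3. Divide each co-injection area by the reference area, corrected to equal injected amounts. This apparent yield covers both reaction and transfer. Use raw areas, since isotope ratios cancel the effect.

4. Scan 70, 100, 130, 180 and 250 °C with about four replicates each, and choose by the yield and precision of the limiting analyte. Too cold an inlet reacts and transfers poorly. Expect somewhat under half of the reference response even at the best constant setting.

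5. Try starting at 60 °C and ramping at 2 °C/s to 250 °C, with 120 seconds splitless. This may lift 3-MCPD to about half and 1,3-DCP to about four-fifths.

6. Add each deuterated analogue before extraction and calibrate with the same injection, so that partial conversion can still give accurate results.

7. Check soy sauce spikes at the reporting limit. Run blanks after high standards, because a constantly cool inlet may collect keeper and residues.

If you need complete conversion, derivatize in vials at about 70 °C for at least 45 minutes. The mechanism is inferred and results differ between laboratories, so let your own scan decide.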